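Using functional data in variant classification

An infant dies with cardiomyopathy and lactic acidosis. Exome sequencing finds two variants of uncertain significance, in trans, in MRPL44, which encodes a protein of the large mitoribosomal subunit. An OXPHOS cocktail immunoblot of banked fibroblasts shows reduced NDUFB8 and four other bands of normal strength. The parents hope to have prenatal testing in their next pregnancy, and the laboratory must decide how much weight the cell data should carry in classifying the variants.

Classification depends on whether the cells have the combined deficiency expected for this gene, and the blot has not settled that. The cocktail represents complex IV by MT-CO2 alone. Although mitoribosomes make this protein, it can remain normal in fibroblasts that are deficient in complex IV, even in lethal disease. Scoring the pattern as a mismatch could cost the family a correct diagnosis.

Begin by recording complex IV as undetermined, giving the preserved band no weight against pathogenicity. Then obtain the two measurements that matter most: respiratory chain enzyme activities and a blot for nuclear-encoded COX4. Use a separate membrane, since COX4 runs at about 17 kDa, near NDUFB8, and never use it as the loading control.

Activity below the laboratory's reference range establishes complex IV deficiency. Either marker falling reproducibly below the control range establishes reduced abundance. The complex can be called unaffected in these cells only if activity and several subunits are normal.

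Where proteomics is available, compare whole cells with several controls and plot log2(patient/control mean) for each subunit, grouped by complex and ribosomal subunit. A groupwide fall also demonstrates reduced abundance and may expose mild complex III loss. Complex II should be preserved, whereas both ribosomal subunits may decline.

Finally, link the deficits to the gene. Transduce patient and control cells with wild-type cDNA or a control vector, and calculate patient/control ratios within each vector. Only the cDNA should improve the deficits. Include uncoupled respiration, because basal respiration may recover little. A combined deficiency corrected in this way supports pathogenicity alongside the genetic evidence.

Evidence for preserved MT-CO2 comes from very few patients, and COX4 is not proven to be always more sensitive, which is why activity is needed too. Even normal fibroblast results cannot exclude a defect in heart or skeletal muscle.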